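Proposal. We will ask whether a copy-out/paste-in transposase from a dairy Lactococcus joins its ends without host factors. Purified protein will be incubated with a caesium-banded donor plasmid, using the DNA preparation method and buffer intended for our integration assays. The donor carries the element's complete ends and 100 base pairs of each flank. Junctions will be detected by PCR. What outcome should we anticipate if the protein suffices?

Review. Truncated binding sites would be many reviewers' concern, but these ends are complete.

I am more troubled that one substrate form is to serve two different steps. What helps an enzyme at one stage can obstruct it at another, making a negative result ambiguous.

Banded plasmid is supercoiled. ISCth4 transposase prefers such DNA as an integration target, yet joins ends detectably only on linearized donor. Hindered bending is a possible, untested explanation. Whether the lactococcal enzyme behaves likewise is unknown, but if so, you could see nothing and wrongly infer a missing host factor.

Please make the primary substrate a donor cut once in the backbone before protein is added, with ends and flanks preserved. Run equal supercoiled donor for comparison, linearizing it after the reaction stops, and include one-ended linear donor and inactive-protein controls. A sequence-confirmed junction from either two-ended donor would show that the protein suffices.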